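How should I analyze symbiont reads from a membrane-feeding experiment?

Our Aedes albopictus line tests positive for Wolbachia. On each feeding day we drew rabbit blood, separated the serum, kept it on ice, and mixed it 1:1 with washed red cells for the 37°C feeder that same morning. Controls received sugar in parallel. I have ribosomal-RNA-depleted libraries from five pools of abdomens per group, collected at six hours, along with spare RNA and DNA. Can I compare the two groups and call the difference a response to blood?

Best answer: Data like these arise because an abdomen contains both mosquito and bacterial RNA, and ribosomal depletion retains the bacterial messages that poly(A) selection would largely lose. Each library therefore samples the host and the symbiont as they respond to whatever was in the feeder.

That becomes a problem when the serum has been heat-inactivated, usually at 56°C for 30 minutes. Heating disables some blood components, can change host gene expression, and can conceal a rise in Wolbachia transcripts. A claim about blood then requires a matched unheated group. Your serum went from the rabbit to ice to a 37°C feeder in one morning, and that gentle warming does not inactivate it. Your blood group is already the one you need, so the ordinary comparison is right.

1. Map the reads to the mosquito and Wolbachia genomes, and exclude leftover ribosomal reads.
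2. Check the symbiont count in each library. Bacterial reads may be only about a thousandth of the total, so overall abundance will be better measured than most individual genes.
3. For each pool, divide Wolbachia reads by host-mapped reads and multiply by one million.
4. Compare blood with sugar on the log scale, treating each pool as one replicate and accounting for feeding day. Report the fold change and its confidence interval.
5. Verify the result by RT-qPCR on your spare RNA. Calculate 2^−ΔCt, where ΔCt is the groEL Ct minus that of a host reference such as RP49, after confirming that the reference is stable.
6. Run qPCR on the DNA to distinguish more bacteria from more transcription.

Describe the meal in your methods and report the outcome as this line's response to a membrane blood meal at six hours. If the interval includes no change, say that you detected none and state how large an effect remains possible.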